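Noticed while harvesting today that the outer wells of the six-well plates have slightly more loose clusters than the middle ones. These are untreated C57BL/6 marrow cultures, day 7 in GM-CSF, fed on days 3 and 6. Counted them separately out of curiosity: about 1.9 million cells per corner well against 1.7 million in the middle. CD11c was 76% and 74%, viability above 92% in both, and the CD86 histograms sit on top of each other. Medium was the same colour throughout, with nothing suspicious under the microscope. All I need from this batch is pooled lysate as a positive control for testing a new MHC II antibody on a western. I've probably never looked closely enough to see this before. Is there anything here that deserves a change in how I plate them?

No, keep plating them as you are. A difference of about 10% is within ordinary counting and harvesting variation, and your CD11c, viability and CD86 all say that the wells contain equivalent, healthy cultures. Corner wells can evaporate a little faster, which might account for the extra clusters, but it has had no effect that matters here.

Go ahead and pool them, since day 7 GM-CSF cultures have plenty of MHC II. Wash in cold PBS to remove serum, lyse at about ten million cells per ml with protease inhibitors, and load 10 to 20 micrograms per lane.

For the western, check that the antibody recognises I-Ab, because C57BL/6 mice don't express I-E. It's also worth running one lane boiled and another left in SDS sample buffer at room temperature, as some MHC II antibodies only see the folded dimer. Expect separate chains at roughly 28 to 35 kDa after boiling, and a dimer around 55 to 60 kDa without it.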